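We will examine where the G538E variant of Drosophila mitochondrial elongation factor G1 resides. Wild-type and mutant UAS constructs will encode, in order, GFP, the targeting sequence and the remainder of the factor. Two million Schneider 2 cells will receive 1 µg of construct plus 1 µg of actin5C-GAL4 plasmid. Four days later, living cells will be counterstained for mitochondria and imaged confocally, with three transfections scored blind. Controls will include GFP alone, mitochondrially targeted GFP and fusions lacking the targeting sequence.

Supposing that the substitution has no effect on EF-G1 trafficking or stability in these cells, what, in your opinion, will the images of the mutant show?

I first wonder whether GFP could interfere with import. If it sat just after the targeting sequence, I would have little concern, because presequences routinely carry GFP into the matrix, and localisation would not require the factor to be active. But the order here is GFP, then the targeting sequence, then the factor.

That matters because a presequence normally works at the extreme N-terminus, leading the chain through the TOM and TIM23 channels before being cleaved. Here it sits behind roughly 240 residues of tightly folded GFP. To get a mitochondrial pattern, I would need it to work efficiently as an internal signal, which is unusual. Even if proteolysis exposed it, the imported factor would leave its GFP behind. The mitochondrial GFP control would look fine, since its own presequence is properly placed.

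Where would the stranded protein go? At roughly 110 kDa, it should enter the nucleus poorly by diffusion, although any nuclear localisation signal in the factor could carry it there. That would apply equally to wild type and mutant.

So I expect the mutant to show largely non-mitochondrial fluorescence, spread through the cytoplasm and possibly the nucleus, with little enrichment over the counterstain. It should resemble both the wild-type fusion and the fusions lacking the targeting sequence. That match would say nothing about whether G538E affects mitochondrial import, because the tag has blocked it in both. I would rebuild the constructs with GFP just downstream of the presequence cleavage site or at the C-terminus, and confirm that the wild type reaches mitochondria before scoring the mutant.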